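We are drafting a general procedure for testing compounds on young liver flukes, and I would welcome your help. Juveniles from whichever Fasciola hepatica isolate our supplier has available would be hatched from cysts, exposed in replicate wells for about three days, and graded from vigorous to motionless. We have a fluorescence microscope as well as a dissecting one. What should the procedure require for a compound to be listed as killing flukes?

Require a viability test, and record your grades as motility inhibition. In newly excysted Italian-strain juveniles, niclosamide and MMV665807 abolish movement although most flukes stain alive after three days. Should your isolates behave similarly, the grades would put compounds on your list that kill very little.

Give each plate solvent-only wells and killed wells. For a susceptible isolate, start with 40 µM triclabendazole for 72 hours as the killing treatment. Immediately after grading, wash three times with 37°C phosphate-buffered saline. Stain in 60 µL containing fluorescein diacetate at 0.5 µg/mL and propidium iodide at 4 µg/mL, keeping the plate dark at 37°C for 20 minutes. Image both colours. Green alone shows enzyme activity and counts as viable, while red alone shows membrane damage and counts as dead. Tally doubtful animals separately.

You may wonder, "Can we count on this working with our isolates?" Not automatically, because a resistant isolate could survive the killing treatment, and staining may need adjustment. Fix things until solvent wells are green and killed wells red, then list only compounds whose deaths exceed solvent levels across replicates.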